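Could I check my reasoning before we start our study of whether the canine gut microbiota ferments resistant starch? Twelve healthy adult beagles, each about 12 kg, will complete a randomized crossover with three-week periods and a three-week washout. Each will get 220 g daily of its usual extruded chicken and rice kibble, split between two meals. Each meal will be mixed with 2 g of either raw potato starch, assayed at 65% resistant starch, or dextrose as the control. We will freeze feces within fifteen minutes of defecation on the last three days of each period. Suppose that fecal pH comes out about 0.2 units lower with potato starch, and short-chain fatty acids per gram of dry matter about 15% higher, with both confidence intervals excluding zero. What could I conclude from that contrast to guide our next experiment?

The natural reading is that potato starch reached the colon and was fermented, so let's see whether anything else would give us that contrast.

We are treating dextrose as a control that does nothing in the colon. Could it have moved the baseline instead? At 2 g per meal in a healthy 12 kg dog, it should be absorbed in the small intestine, so that is implausible. The kibble supplies fermentable material too, but the ration is identical in both periods. Randomized order and a three-week washout make drift or carryover unlikely explanations, and prompt freezing limits fermentation after defecation.

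The 65% figure comes from an assay modeled on human digestion, so our nominal dose of 2 × 2 g × 0.65 = 2.6 g daily may not be what reaches a beagle's colon. That limits any claim about yield per gram, but more complete digestion would shrink our contrast rather than create it.

Could starch simply be passing through? Unfermented starch would add dry matter and tend to dilute the acids, whereas we would be seeing more acid along with a lower pH.

What we can't fully exclude is altered absorption. Using feces to judge production assumes that a similar fraction of the acids is absorbed on both diets. Most is absorbed, so slightly faster transit or wetter stools could leave more behind. A large bulking effect seems unlikely from so small a supplement, but even a modest change would stop us equating 15% more in feces with 15% more produced.

We could therefore conclude that raw potato starch modestly raises fecal short-chain fatty acids and acidity relative to dextrose, most likely because the microbiota ferments it. We can be fairly confident of that direction, but not of the amount fermented. Our next experiment should incubate these dogs' fresh feces anaerobically with and without predigested potato starch, where absorption plays no part. We would expect the starch to disappear as acids accumulate.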